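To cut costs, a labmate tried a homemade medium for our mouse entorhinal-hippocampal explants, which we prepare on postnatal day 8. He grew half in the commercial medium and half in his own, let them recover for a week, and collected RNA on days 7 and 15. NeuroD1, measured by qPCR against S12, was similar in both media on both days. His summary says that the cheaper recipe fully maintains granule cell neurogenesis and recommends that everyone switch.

Replace NeuroD1 with a readout that can detect failure before anyone changes medium. Although it is stage-specific in the living brain, its mRNA in cultured hippocampal tissue can stay close to the initial amount for two weeks while granule cell production shrinks to about a tenth. Glial growth should not be expected to dilute it away, either. His result could arise whether both media work, both fail, or one is much worse.

The second problem is timing. Most of the decline is over after a recovery week, so even a good marker might look stable between his two harvests.

For the repeat, he should freeze explants straight after dissection and then near days 1, 3, 7 and 15 in each medium, combining four to six per tube. He should assay DCX first and Hes5 if RNA permits. Subtracting the S12 Ct from each target Ct gives ΔCt, and 100 × 2^−(ΔCt − mean day 0 ΔCt) gives the percentage of the fresh level. In standard untreated slices, both genes lose about half their signal by day 3 and later retain only 20–30%. Those values are thinly supported and may shift with his preparation or recipe. They also fall less than neuron output does, so he cannot read them as rates.

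The choice of medium should rest on newborn cells, because an ingredient could alter DCX without altering neurogenesis. In each medium, he should add BrdU to parallel explants for 48 hours starting on day 0 or day 7, wait a further 14 days, and count BrdU-positive, Prox1-positive nuclei per dentate area. He should keep only the transcripts that follow those counts. Fresh age-matched tissue will control for development, and activated caspase-3 staining will check for progenitor death.

The cheaper medium may prove just as good, but his present data cannot show that either one maintains neurogenesis.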